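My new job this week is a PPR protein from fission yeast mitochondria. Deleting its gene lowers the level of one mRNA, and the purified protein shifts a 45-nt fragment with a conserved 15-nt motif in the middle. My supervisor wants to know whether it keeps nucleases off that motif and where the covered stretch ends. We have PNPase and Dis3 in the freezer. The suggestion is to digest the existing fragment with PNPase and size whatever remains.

These two questions need two RNAs. Our fragment has about 15 nt after the motif, and roughly half that can let PNPase engage and chew through a bound site, apparently by displacing the protein. A blank lane would not tell me that the motif was wrong.

1. I will settle the site's full extent, including any longer native version. One nucleotide per repeat is my guide, although searches can miss fungal repeats.

2. I will order an RNA that stops 0–1 nt after the site, with a 3′ hydroxyl and 0–2 nt upstream, and label its 5′ end. The placement of the 3′ end matters most, because it leaves PNPase little to grip.

3. I will hold trace RNA with about 1 µg protein in 15 µL on ice for 20 minutes. Then I will digest with 0.2 µg PNPase at 25°C for 30 minutes, with magnesium and phosphate at 2 mM each.

4. On a denaturing gel, I will divide the surviving full-length signal by that in a protein-only lane, which allows for nucleases in our preparation. I expect no shorter product, and perhaps only partial survival.

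5. I will confirm that more protein saves more RNA, that BSA does not save it, and that a nonbinder of similar length and composition is destroyed. If protection fails, I will run a gel shift on this exact RNA.

6. For the boundary, I will try Dis3 on a second RNA with about 9 nt upstream and 12 nt downstream. The product should equal the 5′ flank plus the site plus 3–5 nt, or 27–29 nt if the motif is the whole site.

Support for this design comes from one protein, and other labs have had mixed outcomes. I will therefore include the 45-nt fragment to see whether ours stalls PNPase anyway. Even clean protection will not prove that it stabilizes the mRNA in cells.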